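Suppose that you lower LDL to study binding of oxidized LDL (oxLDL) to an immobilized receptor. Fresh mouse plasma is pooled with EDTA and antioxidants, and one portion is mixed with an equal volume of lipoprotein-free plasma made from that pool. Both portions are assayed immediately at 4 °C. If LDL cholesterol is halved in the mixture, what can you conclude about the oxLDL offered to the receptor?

Model answer: A whole population of particles is being used to report on its modified members. This misleads when modification per particle differs between groups. In mice given the secretion blocker 4-aminopyrazolopyrimidine, for example, LDL can halve while the remainder, for unknown reasons, becomes nearly twice as oxidized. Cholesterol then cannot establish depletion, and oxLDL must be measured per plasma volume.

Such an offset requires an opportunity for oxidation to diverge. These particles come from one pool, are outside the animal and are protected against further oxidation. Dilution changes only their concentration. We can conclude that oxLDL per mL is also about halved, and compare binding on that basis.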